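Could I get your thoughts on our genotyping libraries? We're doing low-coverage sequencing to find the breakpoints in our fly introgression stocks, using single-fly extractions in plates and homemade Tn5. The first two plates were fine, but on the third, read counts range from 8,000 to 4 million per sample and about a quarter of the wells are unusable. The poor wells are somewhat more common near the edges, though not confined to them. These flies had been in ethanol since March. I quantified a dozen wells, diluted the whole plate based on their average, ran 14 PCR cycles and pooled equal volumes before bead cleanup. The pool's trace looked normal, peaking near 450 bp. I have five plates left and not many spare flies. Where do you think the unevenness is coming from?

Most likely it is uneven DNA input, carried through by the average dilution and equal-volume pooling. Single-fly yields vary severalfold, and more after ethanol storage, because DNA can degrade and residual ethanol interferes with extraction. The edge bias suggests some evaporation during lysis or PCR too. Failing Tn5 is less likely, as it should affect the whole plate. The normal trace mostly reflects your good libraries.

Before using more flies, measure DNA with a fluorescent dye in about eight good and eight poor extracts, and run their unpooled libraries on a gel if you kept them. Low DNA in the poor wells points to extraction. Unusually high DNA with long fragments means undertagmentation. Normal DNA with little library suggests inhibitors, evaporation or missed transfers, so repeat those neat and diluted fivefold. If dilution helps, bead clean the extracts. Also check whether the failures share an index primer.

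For the remaining plates, rinse the flies in water or TE, blot them dry and check that each is crushed. Seal firmly, use a heated lid and spin down between steps. Quantify every well with PicoGreen and normalise to the input that worked on plates one and two. Keep 14 cycles, then quantify each library and pool by mass. Three or four volume bins are enough. Try two columns first, including an edge column and a few good extracts from plate one, and keep the waiting flies at -20°C.

You can probably rescue plate three without new flies. Repool and resequence the weak libraries that show a smear, and remake the blanks from leftover extract, adding two or three cycles if DNA is scarce. Try calling ancestry first, since around 100,000 reads often places breakpoints between species well enough to finish with PCR markers.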